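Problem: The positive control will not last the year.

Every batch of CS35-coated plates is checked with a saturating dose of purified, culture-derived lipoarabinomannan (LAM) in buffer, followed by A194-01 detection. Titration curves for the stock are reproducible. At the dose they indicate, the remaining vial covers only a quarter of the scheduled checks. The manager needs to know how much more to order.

Action: Recalculate after deacylating an aliquot, because you may already have enough. Native curves overstate the requirement, probably because succinate and other esters conceal arabinan epitopes. Try 0.25 N NaOH for two hours at 37 °C, then neutralize and desalt. Titrate beside mock-treated LAM at equal recovered carbohydrate, expecting a plateau with about 8- to 10-fold less antigen. Losing the anchor's fatty acids weakens adsorption to plastic but has no net cost on antibody-coated plates. Budget stock as the new saturating mass per well times the number of wells, divided by fractional recovery.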